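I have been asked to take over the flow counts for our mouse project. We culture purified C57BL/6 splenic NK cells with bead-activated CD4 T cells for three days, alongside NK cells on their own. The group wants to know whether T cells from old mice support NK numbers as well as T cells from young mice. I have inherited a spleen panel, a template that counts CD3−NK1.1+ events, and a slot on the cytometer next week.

My template assumes that CD3 stays on T cells. That is reasonable for fresh spleen, but human NK cells cultured against activated CD4 T cells can acquire CD3 and look faintly CD4-positive. The evidence is thin even there, so I must test it in mice. If old and young T cells hand over different amounts, I could mistake a gating loss for an age effect.

I need an identity that is fixed before the cells meet. I will label every NK preparation with CFSE, controls included, and run T-only wells. After EDTA and pipetting, I will take live singlets, select dye-positive cells with room for division, and confirm NK1.1 and NKp46.

Only then will I view CD3 against CD4. Dim cells count as NK, while events as bright as T cells in that well do not. A fluorescence-minus-one boundary would cut too low.

For each mouse I will calculate 1 − (strict count/inclusive count). If the labelled cells show no shift, the old template will do. Otherwise I will use inclusive counts throughout.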